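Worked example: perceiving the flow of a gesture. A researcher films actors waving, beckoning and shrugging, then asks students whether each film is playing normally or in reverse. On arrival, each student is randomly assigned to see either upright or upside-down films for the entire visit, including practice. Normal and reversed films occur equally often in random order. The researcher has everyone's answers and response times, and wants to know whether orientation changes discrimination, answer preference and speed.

An ordinary comparison of independent groups is appropriate here. Extra care is needed when upright and inverted pictures alternate unpredictably for the same viewer. The contrast may encourage that person to pair upright with "normal" and inverted with "reversed", and the changes may slow inverted trials disproportionately. The remedy in that case is to present each orientation in its own block.

These students, however, each saw just one orientation. It never switched, and it could not serve to sort one trial from another. No additional control for mixing is needed.

For each student, find H, the proportion of normal films called normal, and F, the proportion of reversed films called normal. With z denoting the inverse cumulative normal, sensitivity is d′ = z(H) − z(F) and the criterion is c = −[z(H) + z(F)]/2. Compare the groups on these measures and on mean log response time, using Welch's t tests and confidence intervals. Also test each group's criterion against zero, since negative values indicate a preference for "normal". Report reliable group differences as effects of orientation.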